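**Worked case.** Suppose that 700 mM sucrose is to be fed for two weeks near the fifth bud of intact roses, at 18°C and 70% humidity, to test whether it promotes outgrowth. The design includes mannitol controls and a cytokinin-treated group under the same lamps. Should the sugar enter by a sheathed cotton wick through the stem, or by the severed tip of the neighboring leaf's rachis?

One naturally asks whether these buds can grow at all, but the cytokinin group will test that. The less obvious issue is the passage of a syrupy liquid over fibers outside the organism. Under such conditions, loss of solvent can turn a conduit into a place where solute collects.

In this case the conduit is the wick, and sugar accumulating there is subtracted from the treatment. Dormant buds beside a successful positive control would then look like convincing evidence against sucrose, although the intended dose had never been tested.

Sheathing does not reliably prevent this. In rose, crystals can form on protected wicks from 300 mM upward, probably by evaporative concentration.

The rachis is therefore the right choice, with no reduction in dose. Prepare sucrose at 240 g/L and secure a 1.5 mL tube of it beside the leaf. Retain the two leaflets closest to the stem, immerse the tip as soon as it is cut, and refill as required. After seven days, expose a fresh surface by removing 0.5 cm, and immerse it again promptly.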